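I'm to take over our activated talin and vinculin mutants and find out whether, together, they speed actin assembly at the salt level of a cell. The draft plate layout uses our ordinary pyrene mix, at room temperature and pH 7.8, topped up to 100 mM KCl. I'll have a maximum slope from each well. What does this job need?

Topping up the KCl alone would give me a misleading negative. This pair stops nucleating by 75 mM in cool, pH 7.8 buffer, yet strongly stimulates assembly in 100 mM at 37 °C and pH 7.0. So I need those three settings together, with the pH adjusted warm. A second plate, in 25 mM KCl at 20 °C and pH 7.8, will show whether my proteins work. On each plate I'll compare slopes for actin alone, with each mutant and with both. I'll base my answer on the warm plate.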